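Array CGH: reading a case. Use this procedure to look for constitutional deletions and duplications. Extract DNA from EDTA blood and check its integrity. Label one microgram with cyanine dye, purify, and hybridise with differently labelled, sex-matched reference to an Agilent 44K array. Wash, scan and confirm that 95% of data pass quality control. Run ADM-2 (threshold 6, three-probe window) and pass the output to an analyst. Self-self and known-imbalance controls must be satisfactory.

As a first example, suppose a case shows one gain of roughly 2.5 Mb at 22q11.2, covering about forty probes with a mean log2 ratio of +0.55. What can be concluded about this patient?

Let's put the expected number on the board. Three copies against two give a log2 ratio of +0.58, so our +0.55 fits one extra copy in most or all sampled cells. Four copies would give about +1.0.

Could labelling bias or hybridisation noise have shifted neighbouring probes together? That deserves thought in a GC-rich region like 22q11.2, and it can explain marginal calls involving a few probes. Here we would need a nearly 50% excess signal sustained over forty probes, with no comparable call elsewhere. With probe scatter of roughly 0.2, random error on the mean is only about 0.03. GC-related waves are correlated, but they are usually much shallower and recur across the genome. With the required quality checks and controls satisfied, we can dismiss artefact as a realistic explanation.

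The location and size also make biological sense, because low-copy repeats at 22q11.2 generate recurrent rearrangements of about this length.

We conclude that the patient has a roughly 2.5 Mb single-copy gain at 22q11.2, most likely the recurrent proximal microduplication, which the analyst can establish by checking the coordinates and inclusion of TBX1. That duplication is pathogenic with incomplete penetrance and very variable expression, so it cannot by itself predict severity or prove the cause of the patient's features. We would report it and offer genetic counselling and parental testing, since it is often inherited from a mildly affected or unaffected parent.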